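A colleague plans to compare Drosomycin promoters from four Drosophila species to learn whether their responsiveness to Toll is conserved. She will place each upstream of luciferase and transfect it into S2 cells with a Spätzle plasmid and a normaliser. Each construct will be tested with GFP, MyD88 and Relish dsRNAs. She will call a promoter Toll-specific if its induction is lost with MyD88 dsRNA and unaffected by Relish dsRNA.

The MyD88 requirement is sound, but the negative control should be Imd. At least one S2 stock gives a weaker Spätzle-induced Drosomycin reporter signal after Relish knockdown, even though Imd knockdown changes nothing. If her cells are similar, her rule could reject the standard melanogaster reporter itself. Whether the other species' promoters share this dependence is an open question, and she could mistake any variation in it for an evolutionary switch between pathways.

Because reports on Relish conflict between laboratories, she should first characterise her own stock with the melanogaster construct.

1. She should assign triplicate wells of a 96-well plate to GFP, MyD88, Imd and Relish dsRNAs, both with and without Spätzle.
2. She can use 0.4 μg dsRNA for 1.2×10^5 cells, adding it along with the plasmids. After 48 h at 26°C, she should read the plate and divide each reporter value by its normaliser.
3. Alongside these, she needs Attacin A reporter wells with no Spätzle, exposed to heat-killed E. coli for 4 h. The Imd and Relish dsRNAs must each suppress this response, or their failure to affect Drosomycin would mean nothing.
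4. She should verify that MyD88 silencing stops Drosomycin induction and that Imd silencing leaves it at the GFP level.
5. Only then should she compare Relish with GFP among the Spätzle wells. A decrease makes Relish unfit as a negative control, whereas no change makes it acceptable for that construct.

She is free to keep Relish wells for all four promoters, reporting any decrease simply as a requirement for Relish. I recommend going ahead with a revised rule, under which a promoter's Spätzle response counts as Toll signalling when MyD88 dsRNA blocks it and a working Imd dsRNA spares it.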